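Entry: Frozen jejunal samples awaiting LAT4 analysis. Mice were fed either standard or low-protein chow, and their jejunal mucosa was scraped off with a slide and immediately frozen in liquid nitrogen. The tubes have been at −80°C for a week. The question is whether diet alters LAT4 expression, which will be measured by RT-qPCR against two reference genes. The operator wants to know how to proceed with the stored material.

Scraping and freezing is the standard quick harvest, and its weakness is that LAT4 protein can end up too degraded to blot, probably because torn cells meet digestive proteases. Protein work therefore calls for washing the gut and releasing villi in cold EDTA.

Your readout is RNA, however, which proteases do not digest. Use the scrapings as planned. Homogenize them in RNA lysis reagent without letting them thaw first, extract, treat with DNase, and check RNA integrity as usual. Then reverse-transcribe equal amounts and compare normalized transcript levels between diets.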